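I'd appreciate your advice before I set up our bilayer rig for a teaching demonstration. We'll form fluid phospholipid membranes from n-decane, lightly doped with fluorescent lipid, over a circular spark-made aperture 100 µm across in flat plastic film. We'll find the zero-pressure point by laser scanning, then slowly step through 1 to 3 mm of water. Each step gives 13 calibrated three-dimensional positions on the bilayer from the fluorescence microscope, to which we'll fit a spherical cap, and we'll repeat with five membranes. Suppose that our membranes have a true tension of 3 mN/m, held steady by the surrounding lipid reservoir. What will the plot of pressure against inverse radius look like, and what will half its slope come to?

A fluid bilayer cannot sustain static shear, so its tension is the same in every direction. The Young–Laplace relation is then ΔP = γ(1/R₁ + 1/R₂), where γ is the tension of the whole bilayer, including both leaflets.

Fitting a single radius would be questionable if the two principal curvatures differed much. That would take a distinctly elongated or warped rim, or a pressure difference that varied across the membrane. Your aperture is circular and lies in flat film, and with similar buffers on both sides the hydrostatic gradients cancel. Bending stiffness is negligible at this scale. Small irregularities from the spark are smoothed by the torus and fade towards the centre, so the bilayer will be very nearly a spherical cap, with ΔP = 2γ/R.

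One millimetre of water is about 9.8 Pa. At 3 mN/m, your steps of 1, 2 and 3 mm will give radii of about 610, 310 and 200 µm, or inverse radii of about 1.6, 3.3 and 4.9 per millimetre. If the bilayer spans most of the hole, its centre will rise by roughly 2, 4 and 6 µm. These displacements are measurable with calibrated positions spread across the membrane, although the shallowest cap will give the noisiest radius. Even your highest pressure is only about a quarter of the roughly 120 Pa needed to reach a hemisphere, so the caps will be stable, and the reservoir can easily supply the extra area of about 1.5% or less.

Your plot of pressure against inverse radius will be a straight line through the origin, with a slope of about 6 mN/m. Half that slope will come to about 3 mN/m, the true bilayer tension, with some measurement scatter among the five membranes.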